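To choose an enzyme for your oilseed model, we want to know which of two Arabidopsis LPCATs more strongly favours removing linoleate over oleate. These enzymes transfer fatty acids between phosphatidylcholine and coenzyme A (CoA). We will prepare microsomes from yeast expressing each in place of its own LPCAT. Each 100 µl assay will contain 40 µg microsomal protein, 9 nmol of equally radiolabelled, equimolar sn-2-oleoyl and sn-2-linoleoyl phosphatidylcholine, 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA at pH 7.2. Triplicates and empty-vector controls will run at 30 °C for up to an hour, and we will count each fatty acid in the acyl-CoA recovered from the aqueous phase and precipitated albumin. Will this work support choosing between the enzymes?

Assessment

Two microsome preparations may contain quite different amounts of active LPCAT, so their total rates would be hard to compare. Here, though, both substrates compete in one tube at equal concentration and labelling. Enzyme abundance cancels from the ratio of linoleate to oleate released. Unlabelled yeast phosphatidylcholine dilutes both labelled species together, and their similar structures should let them enter the membranes comparably.

The unlabelled oleoyl-CoA looks less even-handed, because it matches only one product. Could it protect labelled oleate while linoleate is put back into lipid? Each labelled acyl-CoA competes with the same unlabelled pool for the enzyme, whichever chain it carries, so matching that pool gives no special protection. Each removal also creates just one lysolipid to refill. If 1 nmol of label has been released into a pool of about 10 nmol, labelled molecules average roughly five percent of the pool over that period. Even a twofold preference for reusing linoleoyl-CoA would then shift the ratio by only around five percent. Meanwhile, 2 mM CoA favours removal, and the oleoyl-CoA keeps lysolipid from accumulating.

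Recovery could bias the answer, since long-chain acyl-CoAs bind albumin and the two species might partition differently when it precipitates. We are collecting both the aqueous phase and the precipitate, however, so that partitioning should not matter. Any small remaining difference in recovery would affect both enzymes alike and preserve their order.

Yeast lipases, thioesterases and other acyltransferases could also move label. The host's own LPCAT is absent, and the empty-vector microsomes measure background formation of each product. Free fatty acids released by lipases cannot readily become acyl-CoA without added ATP, while hydrolysis should treat these two similar chains much alike.

None of these risks seems likely to reverse a meaningful difference, so we should run the assays as planned. A ratio that is clearly higher for one enzyme across the triplicates will be a sound basis for choosing it.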